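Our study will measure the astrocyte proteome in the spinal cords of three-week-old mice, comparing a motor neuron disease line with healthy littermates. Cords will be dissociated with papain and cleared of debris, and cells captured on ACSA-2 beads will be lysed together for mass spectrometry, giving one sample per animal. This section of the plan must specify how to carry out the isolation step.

In juvenile mouse forebrain, ACSA-2 eluates can contain many cells bearing the oligodendroglial marker O4, about a third on thin evidence. For spinal cord this is a risk to check, because uneven contamination would resemble protein regulation. We will stain pilot eluates from both genotypes and count live, nucleated, O4-positive single cells. If they are rare, ACSA-2 selection will suffice. If they are common or unequal, we will first apply anti-O4 beads, select astrocytes from the flow-through and recheck purity and recovery. We will treat remaining myelin proteins as possible carry-over.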